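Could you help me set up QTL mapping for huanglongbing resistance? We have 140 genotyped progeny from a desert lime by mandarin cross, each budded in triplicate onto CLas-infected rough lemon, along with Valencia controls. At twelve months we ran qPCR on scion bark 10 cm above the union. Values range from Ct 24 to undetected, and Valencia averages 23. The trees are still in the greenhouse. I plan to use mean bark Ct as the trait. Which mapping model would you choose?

Fix the trait before choosing a model. On an infected rootstock, bark can read almost as strongly as Valencia while the scion's leaves stay negative and its budwood transmits nothing. The rootstock probably supplies the bacteria, and qPCR counts them dead or alive. Mapping bark Ct could therefore score your best progeny as susceptible. Sampling the tip or demanding a lower Ct will not cure this.

Phenotype as follows, including Valencia throughout. Start with Ct up to 34 as positive, 34–36 as suspect, and above 36 as negative.

1. Confirm infection in every rootstock. Bark at Ct 28–33 is a valid challenge.
2. Test midribs and young flush separately from stems, repeatedly, ideally for two years. Until leaf results arrive, code bark-positive progeny as unresolved.
3. Graft two 3–5 cm pieces of apical budwood per plant onto healthy sweet orange, testing part of each by qPCR. Tip-prune recipients after three months and test their leaves at 12 and 24 months.
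4. If space allows, root cuttings now and test their leaves after ten months. Rootstock decline can kill resistant scions, so do not score it as susceptibility. Failed grafts and cuttings are missing data.
5. Finally, cut scions to 5 cm above the union and test new leaves after 30 days. Regrowth pulls bacteria upward, making this a demanding test.

Code progeny as susceptible if leaf infection is reproducible or transmission resembles Valencia's. Code them as apparently resistant if leaves, regrowth, and recipients stay negative while controls turn positive. Then run binary-trait interval mapping with a permutation threshold, keeping bark Ct as a separate trait.

The supporting evidence covers few genotypes on one rootstock and does not exclude low-level infection. Check how bark results relate to transmission in your family, and validate any locus in the field.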